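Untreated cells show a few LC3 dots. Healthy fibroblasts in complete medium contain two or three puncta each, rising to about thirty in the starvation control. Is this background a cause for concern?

No, two or three puncta per cell is normal for healthy fibroblasts. Cells run basal autophagy even in complete medium, and a rise to about thirty on starvation gives you a roughly tenfold window, which is plenty to work with. Report the untreated count as your baseline, and don't subtract it or adjust the threshold to make it disappear.

A few habits will keep it steady as you carry on:

- Plate at a consistent density, around 60 to 70% confluence at fixation, and use similar passage numbers, since crowding and senescence both alter autophagy.
- Feed all wells at the same interval before treatment, because spent medium raises the count.
- Keep exposure and detection settings fixed, and score at least 50 cells per condition in each of three independent experiments. An occasional untreated cell with many more dots is expected.

If you plan to claim that a treatment changes autophagic flux, include each condition with and without 100 nM bafilomycin A1 for the last two hours or so. Puncta can increase through either faster formation or slower clearance. An inducer should push the count above bafilomycin alone, whereas a clearance blocker should add little. Your untreated cells should also gain dots with bafilomycin, reflecting their normal turnover.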